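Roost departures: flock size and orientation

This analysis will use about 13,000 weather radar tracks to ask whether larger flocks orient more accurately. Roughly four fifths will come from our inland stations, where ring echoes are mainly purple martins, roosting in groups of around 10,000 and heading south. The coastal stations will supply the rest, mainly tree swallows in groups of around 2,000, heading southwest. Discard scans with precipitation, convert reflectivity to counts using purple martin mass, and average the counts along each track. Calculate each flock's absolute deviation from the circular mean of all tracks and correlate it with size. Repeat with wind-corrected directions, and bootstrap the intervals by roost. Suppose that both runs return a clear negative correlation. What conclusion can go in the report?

Let's follow a tree swallow leaving a coastal roost. It lifts off with about 2,000 others and heads southwest, exactly where it means to go. Inland, a martin lifts off with 10,000 others and heads south, equally accurately. Neither is aiming for the average of the two species, yet that is what we score them against.

With four fifths of the tracks at 180 degrees and one fifth at 225, our pooled mean is about 189 degrees. A perfectly oriented martin flock gets an error of about 9 degrees, and a perfectly oriented swallow flock about 36. The small flocks therefore look worse even if size does nothing. Scatter within each group softens this contrast, but a 45-degree separation paired with a fivefold size difference is ample to give a clear negative correlation. Wind correction leaves different intended headings in place, and bootstrapping by roost just reproduces the same mixture.

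Our swallow also weighs roughly 20 g against the martin's 50 g, so the conversion undercounts its flock, perhaps about twofold. That widens the apparent size gap, though correcting it would not remove the problem. We should also ask whether the bird is migrating during those minutes in the beam. Dawn rings often consist of birds fanning out to feed, so even a properly calculated deviation describes departure consistency more safely than navigational accuracy.

We can report only that pooled size and deviation are negatively correlated, as expected from the different sizes and headings of the two populations. We cannot conclude that larger flocks orient more accurately. To test that, we should use species-appropriate counts, calculate deviations from each population's own mean, preferably by station or roost, and estimate the size relationship within those groups. The pooled correlation will probably shrink substantially or vanish, and only what survives within groups could support a flock-size effect.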